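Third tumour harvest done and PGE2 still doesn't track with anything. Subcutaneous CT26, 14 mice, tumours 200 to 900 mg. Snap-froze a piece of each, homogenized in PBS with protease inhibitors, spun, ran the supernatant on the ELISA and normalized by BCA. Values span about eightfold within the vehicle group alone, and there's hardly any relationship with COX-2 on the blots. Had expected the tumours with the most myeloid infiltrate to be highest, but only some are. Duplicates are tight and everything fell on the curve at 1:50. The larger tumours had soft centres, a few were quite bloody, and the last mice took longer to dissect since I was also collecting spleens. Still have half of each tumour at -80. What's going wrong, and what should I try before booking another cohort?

My best bet is that PGE2 is being made during processing. Homogenization releases arachidonic acid, and protease inhibitors leave COX active, so your values may largely reflect handling. Uneven sampling comes next: soft centres are probably necrotic, and blood adds protein that distorts BCA normalization. Dissection delays add further variation, so first plot your existing values against harvest order, tumour weight and bloodiness.

Then test four to six stored halves, including high and low readers. Keeping them frozen, chip off viable rim, pulverize it and split the powder. Process one portion as before and the other in ice-cold buffer containing 10 to 20 µM indomethacin and 1 mM EDTA, with duplicate preparations of each. Lower, more consistent values with indomethacin implicate synthesis during processing. Comparing rim with core, both with inhibitor, tests sampling.

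Normalize to tissue weight, blot COX-2 from the same powder, and check spike recovery and two dilutions. If those checks fail, use C18 cleanup or LC-MS/MS. Once the method behaves, rerun all 14, although changes before freezing cannot be undone.

Some spread may survive, because CT26 cells make plenty of PGE2 themselves, and substrate supply and degradation also matter. It need not track myeloid infiltrate or COX-2 closely.

For another cohort, harvest at around 300 to 500 mg, randomize the order, and freeze each tumour before touching the spleen.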